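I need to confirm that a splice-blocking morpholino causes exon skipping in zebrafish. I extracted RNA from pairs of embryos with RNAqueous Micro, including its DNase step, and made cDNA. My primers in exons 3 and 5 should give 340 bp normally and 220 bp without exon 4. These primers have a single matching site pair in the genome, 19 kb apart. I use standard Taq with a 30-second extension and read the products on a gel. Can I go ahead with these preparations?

Yes, go ahead. Leftover genomic DNA is a concern when it can yield the same signal as cDNA, as in qPCR within one exon. For such work at low input, the RNeasy Plus Micro gDNA Eliminator column is the better default, since the RNAqueous DNase can leave DNA behind, sometimes even after another digest. You would then look for residue with a multicopy repeat assay without reverse transcription.

Your primers, however, lie 19 kb apart at their only genomic match. Taq cannot copy that distance in 30 seconds, so any surviving DNA cannot produce either expected band. Changing kits or digesting again would not alter your answer.

Amplify cDNA from injected and control embryos side by side, with the usual water and no-RT controls. Run the products on a 2% agarose gel with a ladder. A 220 bp band that appears or strengthens after injection indicates skipping. Cut it out and sequence it to confirm that exon 3 joins exon 5.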